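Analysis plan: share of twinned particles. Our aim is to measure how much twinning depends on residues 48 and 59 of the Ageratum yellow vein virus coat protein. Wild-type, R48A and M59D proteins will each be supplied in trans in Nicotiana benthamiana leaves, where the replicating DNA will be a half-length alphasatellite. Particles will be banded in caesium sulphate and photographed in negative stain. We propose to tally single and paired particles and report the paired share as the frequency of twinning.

Tally singles and pairs as proposed, and take the paired share as the geminate frequency.

Such a tally misleads when coat protein is supplied in trans with a full-length replicon. Under those conditions, R48A and M59D band like wild type and make many doubles, which are two adjacent isometric shells, without detectable geminates. Each pair then has to be examined for a straight, full-width dividing line.

The DNA in this study is a half-length alphasatellite. With it, these mutants give only single shells, while wild type gives singles and geminates. The misleading class of particle is absent, so an ordinary count answers the question.

The analysis will proceed as follows.

1. Harvest and purify the three samples in the same way, keeping independent leaf batches separate as replicates.
2. Collect the particle-containing fractions from each gradient, covering both singles and pairs, and dialyse them to remove the salt.
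3. Place 10 μL on a glow-discharged formvar/carbon grid for 5 minutes. Wash three times on water for 15–20 seconds each, stain with 2% uranyl acetate for 15 seconds, blot and air dry.
4. Photograph fields across each grid, and record every intact particle as single or paired. A pair counts as one particle.
5. For each batch, divide the number of pairs by the sum of pairs and singles.
6. Tabulate those proportions by coat protein, with the total counted and the spread between batches.

We expect a mixture of singles and pairs from wild type, and singles alone from both mutants. The primary result will be each mutant's paired share subtracted from that of wild type, reported as its loss of twinning.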